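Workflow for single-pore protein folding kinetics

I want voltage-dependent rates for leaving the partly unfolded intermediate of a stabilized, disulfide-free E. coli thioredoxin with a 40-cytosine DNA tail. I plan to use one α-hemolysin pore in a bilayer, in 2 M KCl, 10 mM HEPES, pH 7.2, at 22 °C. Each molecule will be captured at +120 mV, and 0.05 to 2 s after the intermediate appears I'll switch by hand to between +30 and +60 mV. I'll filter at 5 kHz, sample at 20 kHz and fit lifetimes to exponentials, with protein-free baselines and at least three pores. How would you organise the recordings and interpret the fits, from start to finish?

I first picture the intermediate, with an unfolded segment threaded through the pore and a folded remainder outside. Lowering the voltage weakens the pull, so it can retract and refold as well as finish unfolding. Its lifetime reflects the sum of those rates.

Could it remember the wait at +120 mV? Chain tension should relax in roughly microseconds, far below even 50 ms. Proline isomerisation takes roughly tens to hundreds of seconds, so a typical hold would affect perhaps a few percent of molecules, and only if the relevant proline were freed. I therefore expect little memory, and comparing short with long holds checks that without extra recordings.

Could I miss exits? The filter's rise time is roughly 70 µs, but the capacitive transient may hide several milliseconds. That matters only for comparably short lifetimes. Losing molecules before the manual switch or during settling reduces yield without changing the survivors' exponential rate.

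I would begin with protein-free steps to measure settling time and open-pore current at each voltage, then establish the blocked levels and their separation, especially at +30 mV. I would interleave test voltages within each pore, recording voltage alongside current and logging hold time, dwell time and exit route. A return to the earlier blocked level indicates refolding, while progression through the later level to an open pore indicates translocation.

I would start each clock at a fixed time after the recorded step, include only molecules still in the intermediate, and fit by maximum likelihood, treating unfinished dwells as censored. For a single exponential, the total exit rate is 1/τ, and each route's rate is its fraction of exits divided by τ. Finally, I would plot log rate against voltage for each pore, expecting refolding to dominate at low voltage and slow as voltage rises.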